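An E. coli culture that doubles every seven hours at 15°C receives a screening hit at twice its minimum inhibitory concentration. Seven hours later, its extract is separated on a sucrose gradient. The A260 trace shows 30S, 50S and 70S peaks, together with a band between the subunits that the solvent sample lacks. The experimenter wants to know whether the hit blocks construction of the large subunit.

Absorbance counts RNA regardless of its history, so we can write:

Signal near 40S = unfinished subunits + damage products + overlap from neighboring peaks.

Subtracting the solvent trace roughly corrects for overlap but leaves two unknowns. Damage cannot be set to zero, because even vancomycin, a wall inhibitor, can populate this position after one doubling at 15°C. Lysis is an unproven explanation and the effect's generality is unknown, so run vancomycin yourself at every harvest.

Three properties separate the unknowns.

First, precursors arise from new transcription, so a block should trap new RNA promptly. Add [14C]-uridine with the hit and sample at four minutes, one hour and seven hours. Discount times when vancomycin also gives the band.

Second, precursors are unfinished. Measure immature/total rRNA by primer extension against matching solvent fractions, and seek assembly factors by mass spectrometry. Protein deficits fit either term.

Third, productive precursors become ribosomes. After washout into 1000-fold excess unlabeled uridine, their label should shift into mature particles within about three hours. A solvent chase accounts for residual incorporation.

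Together these establish precursors. Calling the block direct also requires intact translation.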